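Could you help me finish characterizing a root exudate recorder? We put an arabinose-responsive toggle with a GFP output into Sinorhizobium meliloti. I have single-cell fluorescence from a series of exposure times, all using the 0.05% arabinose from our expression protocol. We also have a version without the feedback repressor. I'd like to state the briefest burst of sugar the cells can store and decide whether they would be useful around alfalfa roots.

Add a concentration series before you name that number. Your data describe switching at 0.05%, a level chosen for sustained expression. Stronger induction may push the circuit past its tipping point much sooner. In a toggle, five times the dose can make the difference between hours and about half an hour. Support for that comes from limited work in E. coli, so check it in your strain as follows.

First, prepare 0.05%, 0.125%, 0.25% and 0.5% arabinose. Give each for 15, 30 and 60 minutes, and for a time you already trust. Keep the high doses even if 0.125% changes nothing, as the threshold may lie above it. Watch for impaired growth.

Next, wash twice and let the cells double several times without arabinose. Carry your feedback-free version through everything. It should go dark. If it stays bright, retained sugar or stable GFP could be passing for memory.

Then draw your gate using uninduced cells and calculate on cells divided by total cells. Briefly induced cells can be truly on while looking much fainter than continuously induced ones.

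Decide what fraction you need for a reliable readout, and find the earliest time reaching it at each dose. Go higher until there is no further benefit or the cells suffer, and sample more finely around the transition. Some cells may never switch.

After that, check how long the state lasts under conditions resembling the root zone, because persistence in regularly diluted broth may not carry over. Present pulse length, arabinose level, fraction on and time after washing together.

Finally, repeat the pulses at the arabinose levels you expect near roots. Those measurements decide whether the recorder is useful, since speed at 0.5% will not help it catch a faint burst.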